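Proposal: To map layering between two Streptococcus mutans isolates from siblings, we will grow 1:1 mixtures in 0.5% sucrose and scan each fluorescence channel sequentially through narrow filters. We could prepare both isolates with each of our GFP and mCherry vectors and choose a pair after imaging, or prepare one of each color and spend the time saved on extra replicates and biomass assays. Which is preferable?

Review: Bleed-through is the usual objection, but sequential scanning with narrow filters addresses it.

The second option, though, ties identity to a single marker. Any side effect of that marker recurs in every replicate, so repetition only makes the wrong answer more precise. An isolate pushed into tall clumps would seem to prefer the upper layer.

Sparse evidence shows that an mCherry construct can induce aggregation in one S. mutans isolate and leave a second unaffected. This is unexplained, and agreement in growth or biomass does not exclude it.

Take the first option, and include the unlabeled parents. Image all six strains separately with a common counterstain, at five or more sites per sample in three independent experiments. Where an isolate's two versions disagree, keep whichever resembles the parent. Mix only strains that pass, and never average in a pairing that contains an altered one.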